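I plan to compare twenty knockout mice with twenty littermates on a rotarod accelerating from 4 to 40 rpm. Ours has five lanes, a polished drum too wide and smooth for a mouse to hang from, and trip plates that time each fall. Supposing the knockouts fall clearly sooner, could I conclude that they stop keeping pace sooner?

You would be reading one ability from a score that can have two sources. Whenever a second trait adds to a score, the group with more of it gets undeserved credit. An enzyme can seem to prefer a highly methylated pectin, for instance, when it may really be responding to that product's shorter chains.

On many rotarods the second source is clinging. Mice that lose pace ride around with the rod, so poorer clingers fall earlier and look clumsy. But that requires a rod they can hang from, and yours offers no such hold. A mouse that stops keeping up drops, which makes its fall time its walking time.

So yes, you could. Use the trip plate times as usual, with trials as repeated measures, and report that the knockouts keep pace for less time, consistent with impaired coordination.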